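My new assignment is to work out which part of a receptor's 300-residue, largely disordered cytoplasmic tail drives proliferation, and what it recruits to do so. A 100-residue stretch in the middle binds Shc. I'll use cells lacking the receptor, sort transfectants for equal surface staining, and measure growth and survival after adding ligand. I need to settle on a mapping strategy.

Poor delivery of tail mutants to the membrane is the obvious fear, but sorting for equal surface staining covers it.

What bothers me more is that my candidate is long and internal. Splicing out anything like that rearranges what's left, and a motif near the join may stop functioning without losing a single residue. If I removed all 100 and growth ceased, I'd be tempted to write "Shc-dependent" when an adjacent motif might be responsible. Normal ligand binding, away on the other side of the membrane, would be no defence.

So I'll make five adjoining 20-residue deletions and continue the series into both flanks. I'll also shorten the tail from each end, keeping the rest of the receptor, to see whether a piece without the Shc stretch drives growth.

A small deletion could still mislead me by pulling a motif nearer the membrane. Each inactive one therefore gets same-length scrambled replacements, scored separately for growth and survival. Whichever response comes back probably needs only the spacing. If the sequence required for growth lies in my smallest active piece and overlaps the Shc site, I'll move on to several small binding mutations.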